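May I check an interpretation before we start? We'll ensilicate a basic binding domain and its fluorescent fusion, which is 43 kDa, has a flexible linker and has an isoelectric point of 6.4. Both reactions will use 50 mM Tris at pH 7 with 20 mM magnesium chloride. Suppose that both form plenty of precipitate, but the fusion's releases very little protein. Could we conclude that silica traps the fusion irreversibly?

You would be attributing a difference to the candidates after testing them under just one set of conditions. Equal treatment can leave one near its best and the other far from it. Cell biologists see this when they grow stem-cell-derived lung cells with the fibroblasts that primary lung cells require. The derived cells lose their characteristic markers, and the culture's shortcoming is blamed on them.

Your buffer suits basic proteins, but the fusion as a whole is near neutral. It may never enter the solid, and you could spend weeks trying to release protein that went out with the supernatant.

Such proteins can go essentially uncaptured in Tris despite a basic domain, probably because they attract anionic silica too weakly. Magnesium can increase the precipitate while most protein stays in solution. Try 50 mM glycine at pH 7.4, with no Tris or magnesium, and follow the pH. This can achieve nearly complete capture, though it hasn't been widely tested. Run 1 mL of each condition at 1 mg/mL for an hour, spin at 14,500 × g, and wash with water. Calculate capture as 1 − (protein in supernatant and wash)/(input protein), and investigate release only if capture is high and recovery is still low.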